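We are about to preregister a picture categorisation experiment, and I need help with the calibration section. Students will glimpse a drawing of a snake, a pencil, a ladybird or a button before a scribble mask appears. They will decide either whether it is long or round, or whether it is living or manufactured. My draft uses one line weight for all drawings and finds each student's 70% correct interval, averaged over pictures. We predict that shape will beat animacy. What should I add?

Calibrating on the average with uniform settings is customary, but it can conceal two pictures that are nearly invisible and two that are easy. If scribbles camouflage the snake and pencil, "I saw nothing" becomes evidence for "long". It gives no help with animacy, so your prediction could come true through guessing alone.

Preregister a picture-by-picture detection match instead.

1. Collect present/absent responses with 50% mask-only trials, jittering the mask and mixing pictures over intervals from chance to ceiling.
2. Estimate d′ = z(hit rate) − z(false-alarm rate) for every student, picture and interval, with shared blanks and bootstrap limits.
3. Where pictures differ at intermediate intervals, alter their line weights or substitute drawings, then retest. A remaining gap in the probability of seeing long and round pictures can add up to a quarter of that gap to accuracy, so keep this well below your predicted effect.
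4. Freeze each picture's settings for both decisions, and choose common intervals that avoid floor and ceiling.

Evidence for matching is thin, so also register a detection block and a breakdown of errors by picture.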